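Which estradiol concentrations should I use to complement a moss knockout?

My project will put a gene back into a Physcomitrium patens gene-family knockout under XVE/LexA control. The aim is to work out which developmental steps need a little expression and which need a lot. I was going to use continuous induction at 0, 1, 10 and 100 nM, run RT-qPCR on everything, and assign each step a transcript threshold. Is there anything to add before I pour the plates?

Extend the range at both ends, especially the bottom. In ROP-null moss, inducible ROP2 brings back polarity, tip growth, caulonemata and nearly normal growth in succession between 0.02 and 0.9 nM, because these need different amounts of ROP. Your series would miss that entire progression. Other lines need about 1 µM for maximal induction, so you have to find where yours responds.

1. Pour 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM plates, adding estradiol after autoclaving and keeping DMSO equal. Grow wild type on solvent and on 1 µM too.
2. Start with comparable material. One option is to regenerate protoplasts for two days on PRMB before transfer to dosed BCDA. For the inducible ROP-null line, preculture on 1 nM permits isolation.
3. Record cell shape, cell length and caulonema frequency on day five after isolation. Continue on ammonium-free BCD at the same doses and record gametophores at four weeks. Check that the zero plate shows the knockout phenotype.
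4. Set low thresholds from those observations. Plants can differ clearly while their transcripts all sit near the detection floor. Expression might really be flat across such doses, but the likelier explanation is that it climbs in steps too fine for the assay.
5. Measure transcripts at 0.9 nM and 1 µM before deciding that the response has topped out or the gene cannot rescue. Divide transgene abundance by the combined wild-type abundance of the family, and compare with partial knockouts if available. For ROP, about half the total resembles a double knockout, while around thirtyfold too much harms growth.
6. If the low plates differ, try intervening doses first. If 1 µM gives more expression or rescue, add a series between 1 nM and 1 µM.

Pour the six-dose set, and report an order of requirements by dose in place of exact transcript thresholds.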